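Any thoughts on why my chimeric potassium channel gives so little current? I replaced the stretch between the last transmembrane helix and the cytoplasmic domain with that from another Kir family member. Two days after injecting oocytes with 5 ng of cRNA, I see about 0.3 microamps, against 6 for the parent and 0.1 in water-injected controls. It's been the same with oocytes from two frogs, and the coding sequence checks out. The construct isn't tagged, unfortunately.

My best bet is that the chimera reaches the surface but rarely opens. That stretch, the C-linker, contributes basic residues to the PIP2 site and couples the cytoplasmic domain to the gate, so a foreign one can weaken PIP2 binding or fit poorly against the slide helix. Poor folding or trafficking comes next, followed by bad cRNA if both frogs received the same preparation.

First, check fresh cRNA on a gel, inject 25 ng, and record after three to four days in about 96 mM potassium, with and without 1 to 3 mM barium. Treat the water controls identically, because your extra 0.2 microamps could be leak. A barium-sensitive, inwardly rectifying current above theirs means that some channels work. More RNA may give you enough to study, though it won't identify the defect.

The quickest direct test of gating is to pull inside-out macropatches and apply 10 to 100 µM diC8-PIP2, with the parent alongside. A much larger increase over the on-cell current in the chimera points to weakened PIP2 activation. No response is ambiguous, so start tagging both constructs now with an extracellular HA epitope, at a site established for your subtype, and check that the tagged parent still conducts. Surface luminescence on intact oocytes plus a western will separate the possibilities, even if you can't patch. Normal surface signal means a gating defect, protein that stays inside means retention, and little protein means poor synthesis or degradation.

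For a gating defect, align the linkers and check their lengths, since even one extra or missing residue can impair coupling. Then restore any parental basic residues you lost, or try a mutation known to increase opening in your parent. For retention or degradation, incubate at 16 degrees for longer and move the junctions to residues that both channels share.

If neither helps, swap each half of the linker separately, or bring along the donor's slide helix so that the linker keeps its usual partner.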